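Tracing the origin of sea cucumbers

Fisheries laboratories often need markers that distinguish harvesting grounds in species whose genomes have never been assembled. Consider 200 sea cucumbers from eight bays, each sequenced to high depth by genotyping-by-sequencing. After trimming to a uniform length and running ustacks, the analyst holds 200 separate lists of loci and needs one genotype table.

Combining these lists with cstacks risks the unreported loss of most common loci, especially well-covered ones. Instead, write every consensus, uniquely labelled with its animal, to one FASTQ with high dummy qualities. Recluster using ustacks with `-m 1`, since each record is a locus, and `-M 2 -N 4`. Retain tags found in half the animals or more. Before mapping reads, use blastn to reduce groups sharing at least 98% identity to single representatives; otherwise, alleles map apart and heterozygotes disappear. Experience is confined to a few plants, so compare both merges locally.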